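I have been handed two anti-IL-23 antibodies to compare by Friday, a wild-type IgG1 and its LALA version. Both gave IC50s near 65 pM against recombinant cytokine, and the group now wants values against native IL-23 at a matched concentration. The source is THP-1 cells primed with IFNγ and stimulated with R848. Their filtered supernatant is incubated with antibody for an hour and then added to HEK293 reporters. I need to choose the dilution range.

Most people would centre both curves on 65 pM, and I should check whether anything argues against that. THP-1 cells and a silenced Fc make me pause. When producers share a well with reporters, antibody has to intercept fresh, locally concentrated cytokine for hours. A LALA antibody can then need roughly ten times its soluble IC50, while wild-type IgG1 holds its potency, apparently by anchoring to CD64 on the producers.

Here, though, only filtered supernatant reaches the plate. Nothing in the well secretes IL-23, there are no producers to anchor to, and both antibodies get an hour to bind first. This is still a soluble assay, so the ordinary range is right.

I will run ten threefold dilutions from 10 nM for each antibody, which puts 65 pM near the middle. I will include supernatant without antibody and medium alone, fit four-parameter curves, check both plateaus, and average log IC50s across repeats. I expect similar values. If they differ much, I will check stock concentrations and antibody quality first.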